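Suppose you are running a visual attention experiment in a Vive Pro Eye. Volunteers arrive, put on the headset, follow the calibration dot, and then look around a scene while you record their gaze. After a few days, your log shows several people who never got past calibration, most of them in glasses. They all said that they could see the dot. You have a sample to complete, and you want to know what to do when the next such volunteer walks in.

The usual response is to blame the prescription or the coating and book somebody else. That throws away people you could probably have tracked.

Look inside the headset and you will find rubber flaps along the bottom that keep out light. Spectacle frames tend to shove them up against the headset lenses, where they cover the infrared illuminators. Your volunteer may still see perfectly well, so asking about the picture will not settle it. Fog can also spoil tracking, particularly on cold days and in the first session.

So start by warming the headset. There is no established time, so check that its lenses and the glasses both stay clear when worn. Now comes the step I most want you to remember. Fold the flaps down, away from the lenses, as you ease the headset over the glasses, and make sure the frames have not flipped them back. Do that every time it goes on.

Calibrate with the glasses in place. If that fails, take the headset off, inspect for flaps and fog, refit, and repeat. Only then try the person's own contacts, which track about as well as uncorrected eyes. Most glasses wearers should get through, although reflections, distortion, or frames may defeat a few. These fixes rest on informal experience, so log how often they work for you.

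Even after a good fitting, glasses make gaze less accurate and less precise. Present head-fixed targets across your stimulus positions and depths, skip the first half second of each, and analyze the next second. Take the angle between the gaze and eye-to-target vectors. Its mean is your accuracy, and its standard deviation is your precision. Look at each eye alone, and count repeated identical samples, which can disguise lost tracking. Refit if you could not tell your stimuli apart, and size your gaze regions from a pilot that includes people in glasses.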